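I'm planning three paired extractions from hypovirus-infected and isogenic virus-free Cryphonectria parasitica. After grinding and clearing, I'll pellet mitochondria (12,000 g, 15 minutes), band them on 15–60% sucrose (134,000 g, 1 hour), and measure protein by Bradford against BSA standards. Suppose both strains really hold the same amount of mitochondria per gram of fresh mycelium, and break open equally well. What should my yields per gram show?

Bradford counts all protein in the band, so anything viral that travels with the mitochondria will be included. To shift the yield noticeably, however, it would need to make up roughly a tenth or more of that protein. Hypoviruses make no capsids, and their replication proteins are scarce beside the bulk of mitochondrial protein. Most of the small vesicles carrying them should also stay in the 12,000 g supernatant, with the gradient removing more. The remainder might show on a blot but should add little mass.

Your yields per gram should therefore be about equal, with infected-to-uninfected ratios scattered around one and no consistent direction beyond ordinary variation in recovery.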